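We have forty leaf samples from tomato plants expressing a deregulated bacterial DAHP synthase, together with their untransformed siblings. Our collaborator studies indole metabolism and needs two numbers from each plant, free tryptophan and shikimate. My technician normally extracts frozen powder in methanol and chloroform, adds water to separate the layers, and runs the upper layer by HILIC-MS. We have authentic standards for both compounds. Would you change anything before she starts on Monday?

Keep your usual extraction, water included, and let her start as planned.

The time to change it is when plants like these are being assayed for phenylalanine or its immediate precursors. Deregulated DAHP synthase can build up arogenate, and without a pH 10 buffer much of that turns into phenylalanine during preparation. Prephenate similarly decays to phenylpyruvate. You are reporting only tryptophan and shikimate, and neither reaction produces or consumes them, so an alkaline partition would gain you nothing.

Have her weigh the powder while it is still frozen, add your internal standard with the solvent, and keep the tubes cold. She should alternate genotypes through both extraction and injection so that drift cannot mimic a difference. Identify both compounds by mass and by the retention times of your standards, and check for ion suppression by spiking a pooled extract. The transgenic samples may be much more concentrated, so dilute any that exceed the calibration range. Report both compounds per gram of fresh weight, treating each plant as one replicate.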